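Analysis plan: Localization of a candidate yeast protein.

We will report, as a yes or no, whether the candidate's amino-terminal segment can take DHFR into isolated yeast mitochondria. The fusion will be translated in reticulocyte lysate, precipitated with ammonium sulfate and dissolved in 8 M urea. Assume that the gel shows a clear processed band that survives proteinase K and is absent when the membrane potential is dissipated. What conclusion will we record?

Precursor preparation matters when the outcome is an amount or a ranking. Precipitation and urea depress import of lysate-made DHFR fusions bearing the strong Oxa1 or Su9 presequence and enhance it with the weak Atp5 presequence. Strength comparisons therefore require untreated precursors, and denaturing for yield requires a side-by-side test.

Our outcome is only whether entry can occur, and the assumed band is already clear. If the treatment cost some efficiency, for whatever reason, the protein that entered still entered. If it helped, the segment still directed import. An untreated arm could not overturn either reading, so we will not add one.

We will score the gel in the usual way. The size shift from the input lane shows processing, survival in proteinase K shows protection, and loss of the band without membrane potential ties it to import. We will describe the preparation and make no claim about the segment's strength. With those three criteria met, we will record that the segment can direct DHFR into mitochondria.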